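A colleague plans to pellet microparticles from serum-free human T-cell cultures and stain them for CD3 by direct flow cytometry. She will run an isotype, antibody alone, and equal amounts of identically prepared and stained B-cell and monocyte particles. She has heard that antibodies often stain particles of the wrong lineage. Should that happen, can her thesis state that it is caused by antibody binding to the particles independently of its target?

**Review**

She can offer that as the most likely cause, but stating it outright goes too far, since debris in the pellet or aggregated antibody might give the same signal. The effect itself needs no qualification: leukocyte microparticle preparations often stain above isotype for other lineages' markers.

Her design is sound. The B-cell and monocyte particles show what anti-CD3 does without CD3, and having both guards against one being misleadingly clean. She should write "most likely reflects" and claim CD3 only if the T-cell particles repeatedly outshine both negatives.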